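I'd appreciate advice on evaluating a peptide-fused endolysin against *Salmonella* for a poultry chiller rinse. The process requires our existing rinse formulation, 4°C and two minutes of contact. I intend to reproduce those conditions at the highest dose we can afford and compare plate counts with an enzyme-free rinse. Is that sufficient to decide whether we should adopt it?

It is. Trying several buffers and pH values matters when you are asking whether a candidate has any activity, since Tris at pH 7.4 conceals killing by at least one fusion. Your process already dictates formulation, temperature and time. Killing after hours in warm HEPES would not overturn failure there.

Run your comparison with independent cultures, matching the storage-buffer volume in the controls. Stop exposure at two minutes, plate promptly and calculate log reductions. If controls survive and the enzyme misses your target, reject it for this rinse.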